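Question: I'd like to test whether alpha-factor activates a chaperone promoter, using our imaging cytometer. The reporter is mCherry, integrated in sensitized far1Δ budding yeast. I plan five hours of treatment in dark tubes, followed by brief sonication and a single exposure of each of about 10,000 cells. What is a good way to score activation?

Best answer: Photobleaching needn't trouble you, since each cell is imaged only once. I'd think instead about using a cell-wide stimulus while depending on those cells to supply your signal. If their overall output moves, your particular process seems to move with it. People studying nuclear import run into this when importazole lowers the total amount of their tagged protein, possibly by hindering plasmid expression, and so exaggerates the transport block.

Your vulnerable quantity is mCherry per cell. In conventional cytometry of sensitized strains, pheromone gives around three- to fourfold more reporter even from constitutive promoters. That happens in far1Δ too, scales with dose and needs Ste12, so it passes for activation. I'd suspect the same with your setup, though you must measure its size.

Run matched PGK1 and TDH3 mCherry strains and untagged cells in each condition. Make sure that no roundness gate discards shmoos. Collect side scatter, subtract treatment-matched autofluorescence, and score fluorescence divided by scatter on a linear scale. Trust this on your instrument only if the controls' fold changes land near one, and check any remaining activation by mRNA.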